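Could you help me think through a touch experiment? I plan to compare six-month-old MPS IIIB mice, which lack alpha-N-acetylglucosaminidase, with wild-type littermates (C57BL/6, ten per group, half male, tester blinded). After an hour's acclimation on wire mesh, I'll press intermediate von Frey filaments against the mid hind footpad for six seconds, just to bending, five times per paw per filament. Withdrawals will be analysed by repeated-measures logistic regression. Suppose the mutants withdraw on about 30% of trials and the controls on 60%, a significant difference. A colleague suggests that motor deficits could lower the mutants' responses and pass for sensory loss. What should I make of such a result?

A withdrawal requires both detecting the filament and moving the paw, so the colleague's suggestion is reasonable in principle. The question is how much motor impairment it would take. To halve responding, mutants would have to fail to lift a paw on about half the occasions when a control would have done so. Withdrawal is a simple, largely spinal response requiring little strength or coordination, and six seconds leaves ample time for a sluggish movement. A deficit that large should be apparent as weakness or abnormal walking.

That is unlikely at six months. MPS IIIB mice are generally mobile at this age, with marked gait and balance problems belonging to later disease. Even some loss of coordination would not readily prevent a paw lift. Meanwhile, heparan sulfate storage affects dorsal root ganglia and the spinal cord, providing a credible route to reduced sensation.

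Altered activity or anxiety could also change responsiveness, since a walking or grooming mouse responds differently from a resting one. An hour's acclimation and applying filaments only when the animal is still, with all four paws down, should leave this too small to explain a 30 percentage point gap. The control rate of 60% also shows that the filaments lie in a useful range, away from floor and ceiling.

The result should therefore be read as reduced sensitivity to punctate mechanical stimulation in the mutants, most likely from sensory pathway dysfunction. A brief check that both genotypes withdraw briskly from a strong filament or pinprick would answer the colleague directly, although a weak response could also reflect impaired nociception. The assay does not locate the defect among skin endings, ganglia and spinal circuits, which would require histology or sensory nerve recordings, but the finding of reduced mechanical sensitivity stands.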